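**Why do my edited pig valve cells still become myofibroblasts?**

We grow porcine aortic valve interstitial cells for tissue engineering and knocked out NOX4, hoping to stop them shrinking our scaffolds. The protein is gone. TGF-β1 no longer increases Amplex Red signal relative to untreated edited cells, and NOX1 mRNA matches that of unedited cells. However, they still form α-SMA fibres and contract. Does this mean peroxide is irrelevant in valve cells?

**Best answer:** A signal that no longer rises can still be high. After NOX4 loss, NOX1 can maintain elevated basal peroxide with constant expression, accompanied by more of their shared subunit, p22phox. Evidence is mixed and may not extend to pig valves, so check directly.

Calculate H₂O₂ / (mg protein × hours) for edited and unedited cells, with and without TGF-β1, and compare all four values. If edited cells run high, blot p22phox and NOX1's other partners, then transiently silence NOX1. Losing both peroxide and α-SMA induction would implicate the remaining oxidase.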